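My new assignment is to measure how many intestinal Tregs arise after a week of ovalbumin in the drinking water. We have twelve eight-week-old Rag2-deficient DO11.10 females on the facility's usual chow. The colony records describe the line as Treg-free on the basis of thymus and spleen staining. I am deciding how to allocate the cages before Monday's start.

I should keep half on plain water and the same chow, then measure Treg counts and percentages in every gut compartment in both groups. Even unexposed, this line can have a greater Foxp3+ fraction of intestinal CD4+ T cells than wild type, despite no thymic and hardly any splenic Tregs. Diet contributes, so switching to purified feed would require another baseline. Helios, Neuropilin-1 and DNA demethylation would just make those cells look thymic. Other groups' results conflict, so our own controls must show whether it happens here.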